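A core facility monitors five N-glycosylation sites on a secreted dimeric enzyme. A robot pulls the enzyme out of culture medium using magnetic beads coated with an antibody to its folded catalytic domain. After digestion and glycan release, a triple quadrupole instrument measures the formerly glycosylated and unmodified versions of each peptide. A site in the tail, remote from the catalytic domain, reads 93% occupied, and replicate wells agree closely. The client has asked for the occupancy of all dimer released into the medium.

Such data arise in two stages: the beads determine which molecules enter the sample, and the instrument measures peptides from those molecules alone.

**Question 1. Does 93% answer the client's question?**

Not by itself. An antibody that depends on folding or glycans can select a subpopulation that differs at any site, however remote from the epitope. The reading could be around 20 percentage points or more above the value for all dimer. One unproven explanation is that molecules missing glycans also fold less well and escape capture. Agreement between wells cannot exclude this, because every well makes the same selection. The figure would be appropriate if the client intended to use the antibody-purified enzyme.

**Question 2. How should the facility obtain the requested value?**

It should measure dimer isolated by tag capture and size exclusion. Express tagged enzyme in at least two independent productions, and send part of each harvest to the antibody beads and part to tag-binding resin. Because the tag also captures free subunits, separate out the dimer peak by size exclusion. Verify it on a native gel, bearing in mind that correct size does not prove correct folding.

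Process both portions identically. Occupancy is G / (G + U), where G is the formerly glycosylated peptide signal and U is the unmodified signal. Judge each site's difference between routes against production-to-production variation, since averaging sites conceals local differences. Report the tag-route value for secreted dimer and label all results by route.

**Question 3. How can the result be checked, and what remains uncertain?**

Analyze the dimer left in the bead supernatant. With a captured fraction f, the overall value should match f × bound occupancy + (1 − f) × unbound occupancy.

Evidence for the size of this effect is sparse, and a glycan that obstructs binding could reverse it, so no fixed correction is justified. With bead data alone, report 93% for the captured fraction and warn that overall vacancy may be much higher. Enzyme degraded inside the cells is invisible to both routes.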